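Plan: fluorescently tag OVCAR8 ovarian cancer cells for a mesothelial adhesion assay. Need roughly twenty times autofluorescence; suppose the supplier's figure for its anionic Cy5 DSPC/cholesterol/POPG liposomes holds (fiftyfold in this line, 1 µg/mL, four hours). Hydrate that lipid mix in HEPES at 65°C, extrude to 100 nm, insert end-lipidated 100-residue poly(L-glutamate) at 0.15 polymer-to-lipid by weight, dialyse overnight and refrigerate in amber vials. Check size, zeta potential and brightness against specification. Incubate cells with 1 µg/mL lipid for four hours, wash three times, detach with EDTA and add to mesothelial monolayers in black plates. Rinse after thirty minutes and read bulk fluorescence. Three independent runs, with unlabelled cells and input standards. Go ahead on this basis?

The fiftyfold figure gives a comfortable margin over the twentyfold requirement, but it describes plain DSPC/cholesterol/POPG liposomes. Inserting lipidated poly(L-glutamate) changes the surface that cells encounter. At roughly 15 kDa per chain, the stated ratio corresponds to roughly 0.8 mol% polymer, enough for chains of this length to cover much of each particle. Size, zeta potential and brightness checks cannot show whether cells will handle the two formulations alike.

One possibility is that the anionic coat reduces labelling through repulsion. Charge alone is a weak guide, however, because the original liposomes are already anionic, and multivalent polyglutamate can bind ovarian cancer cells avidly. Does this attachment present the polymer in a way that favours such binding? Chains adsorbed over a cationic layer lie along the surface and can offer many side chains together. Here each is held by one end among crowded, mutually repelling neighbours, so they probably extend as a hydrated brush. Like polyethylene glycol, that brush could shield a lipid surface that already binds cells well, leaving association far below that of bare liposomes.

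There is little room for such a loss. A fall of only about two and a half times uses up the margin, and stronger shielding would leave cells just a few times brighter than background, even with every particle specification met. Input standards would reveal the weak signal but could not restore it.

The plan should change in one respect: omit the poly(L-glutamate). Label with bare liposomes at 1 µg/mL for four hours, and confirm twentyfold signal against the unlabelled cells before using the monolayers.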